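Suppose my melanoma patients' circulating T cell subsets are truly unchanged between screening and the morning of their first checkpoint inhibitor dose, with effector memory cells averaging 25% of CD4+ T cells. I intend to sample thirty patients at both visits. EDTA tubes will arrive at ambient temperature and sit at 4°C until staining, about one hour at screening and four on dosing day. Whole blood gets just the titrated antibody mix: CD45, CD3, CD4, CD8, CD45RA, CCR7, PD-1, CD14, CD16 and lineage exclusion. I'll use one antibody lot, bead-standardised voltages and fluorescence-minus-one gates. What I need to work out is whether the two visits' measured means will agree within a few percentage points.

Let's start with what differs between the visits. We have the same patients, antibody lot, instrument settings and gating controls, and no drug has been given, so nothing is masking PD-1 or redistributing cells. That leaves three extra hours at 4°C.

Could cells die during that wait? We're measuring a fraction within CD4+ T cells, so only selective loss matters. If we start with 25 effector memory cells and 75 others, falling to 22% means losing about 15% of the effector memory cells while sparing all the rest. That is far more than we'd expect from resting lymphocytes in three hours. Granulocytes and monocytes are more sensitive to handling, but they aren't in our denominator.

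Could the markers drift instead? CCR7 is the one to consider, because its staining depends on temperature and its boundary is fairly soft. To gain three points, we'd need about one in 25 of the other cells to cross into the effector memory gate. But cold slows receptor trafficking and shedding, CD45RA is stable over this interval, and both sets of tubes will already be chilled when we stain. A shift that large is unlikely.

We might also wonder about staining without an Fc block. Whole blood brings roughly 10 mg/mL of its own IgG to compete for Fc receptors, CD4+ T cells carry few of these receptors, and our CD14 and CD16 gates remove the main cells that do. Any remaining background should be similar at both visits.

So we should expect both means to sit near 25% and agree within a few percentage points, probably within about one or two. Individual patients will scatter more, but with the same staining temperature, incubation time and red cell lysis at both visits, the plan is sound.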